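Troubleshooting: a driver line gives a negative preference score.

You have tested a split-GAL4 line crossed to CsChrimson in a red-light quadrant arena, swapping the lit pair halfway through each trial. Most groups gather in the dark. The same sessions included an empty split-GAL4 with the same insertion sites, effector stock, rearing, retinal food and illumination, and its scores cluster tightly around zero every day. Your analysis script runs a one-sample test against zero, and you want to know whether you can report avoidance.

You can use the script as it stands.

A test against zero misleads when flies prefer the light for reasons unrelated to the target neurons. Empty split-GAL4 flies carrying the effector can be attracted to red light, even where empty conventional GAL4 flies are indifferent. On such a baseline, neutral lines look attractive and a line scoring zero may be driving avoidance. The evidence for that attraction is limited, so each lab has to measure it with its own stocks and lights.

Your sessions already contain that measurement. The control has the right genetic background, received the same treatment and sits tightly at zero. There is no appreciable offset to remove, so proceed as follows.

1. For each frame, compute the preference index as (flies in lit quadrants − flies in dark quadrants) / total flies.
2. Average the last five seconds of both lit periods to get one score per group. Using both periods cancels a fixed preference for part of the arena.
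3. Calculate the mean and standard deviation s across the n independent groups.
4. Compute t = mean / (s/√n), with n − 1 degrees of freedom. The confidence interval is the mean plus or minus the critical t value times s/√n. Correct for multiple comparisons if this line is part of a screen.
5. If the interval lies wholly below zero, report avoidance. Show the control time course beside the experimental one so readers can see why zero was a fair reference.

A direct comparison of the two genotypes should give much the same answer. Before attributing the avoidance to a particular cell type, repeat it with another driver for those cells and inspect the brain and nerve cord for expression elsewhere.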